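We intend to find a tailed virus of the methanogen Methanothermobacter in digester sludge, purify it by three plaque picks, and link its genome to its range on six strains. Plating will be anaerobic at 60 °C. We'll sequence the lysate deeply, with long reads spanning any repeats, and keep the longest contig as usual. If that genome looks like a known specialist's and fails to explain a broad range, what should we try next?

An assembly broken by repeats is the common worry, but your long reads cover that.

I would question keeping one answer from a sample merely presumed to hold one thing. When analysis selects a single component but the functional test uses everything, whatever was discarded can supply the unexplained activity.

A shorter contig could be a second virus that infects your extra hosts. You would then be hunting in the wrong genome for the cause of an inflated range. This is only a suspicion for methanogen viruses, though bacteriophage stocks can hold two unrelated members after three picks, perhaps because particles travel stuck together.

Assign the range to the lysate for now. Go back to the full de novo assembly and inspect every well-covered contig. Measure many intact virions by electron microscopy and look for separate size classes. If you find two of each, check whether the tape measure genes differ in length by about the same factor as the tails, which gives a tentative pairing. Then test plaques from every susceptible strain with PCR specific to each genome, using uninfected lawn as a control.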